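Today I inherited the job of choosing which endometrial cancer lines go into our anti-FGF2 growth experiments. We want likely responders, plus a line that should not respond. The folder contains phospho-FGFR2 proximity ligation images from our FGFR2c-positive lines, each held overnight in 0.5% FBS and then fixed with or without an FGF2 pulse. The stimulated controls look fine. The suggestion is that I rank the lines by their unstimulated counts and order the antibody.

Basal receptor phosphorylation reflects the ligand available around the time of fixation, and a cell's own FGF2 supply can depend on serum. A line with a strong loop during normal growth could therefore rank last in these images while responding well to the pulse. I might even choose it as our nonresponder. I need counts from full serum before I rank anything.

1. I will grow each line in 10% FBS for about 48 hours, to 60–70% confluence. After washing, the main wells get fresh 10% FBS and the comparison wells get 0.5% for 16 hours.
2. For the last 30 minutes, both groups get vehicle, 10 ng/mL FGF2 plus vehicle, 300 nM infigratinib, or FGF2 plus infigratinib, with 5 µg/mL heparan sulfate throughout.
3. Extra full-serum wells get neutralizing anti-FGF2 or matched IgG overnight, from a species the probes do not recognize. I will titrate from 25 µg/mL, since that dose is borrowed from organoid growth work.
4. I will fix for 30 minutes in 4% paraformaldehyde, run the FGFR2 and phospho-FGFR antibody pair with single-antibody controls, and divide puncta by nuclei.
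5. I will stain unstimulated wells for FGF2 at both serum levels.

My shortlist will be lines that contain FGF2 and have high full-serum signal that drops with inhibitor and neutralization. A weak response to extra FGF2 will not disqualify them, because activation may already be near maximal. To address activators in serum, I will see whether signal survives a wash and 30 minutes in low serum, then knock down FGF2. The expected nonresponder should lack loop activity even in full serum.

The old ranking could still prove right. This concern rests on one cell line, and labs report mixed outcomes, with some FGF loops in other cancers persisting without serum. My paired stains will show which old negatives I can trust.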